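When parts of a system respond differently, adding them together can erase a large effect.

Under alternating stimulation of the cerebellum, for example, a thalamic neuron may fire in two sharp volleys half a cycle apart. The standard measure of entrainment treats these as opposing directions and averages them to almost nothing. A histogram of spike timing shows both clearly.

Likewise, an antibody may bind a protein carrying either one phosphate or two. A drug that turns the double form into the single form leaves the total signal nearly steady, and seems ineffective until each form is measured by its mass.

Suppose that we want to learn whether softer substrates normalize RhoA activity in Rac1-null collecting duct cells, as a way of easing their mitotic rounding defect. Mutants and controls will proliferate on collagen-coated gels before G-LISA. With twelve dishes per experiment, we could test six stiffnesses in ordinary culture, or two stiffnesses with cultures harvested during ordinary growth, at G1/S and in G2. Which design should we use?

Each ordinary dish sums several cell-cycle phases, corresponding to the two volleys or the two protein forms. The loss here comes from dilution, because most cells are outside the affected phase. The genotypes could look alike at all six stiffnesses, leaving us unable to tell whether softness corrects anything. Recorded spikes can simply be replotted, but this case, like the antibody's, needs physical separation before measurement.

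Use the second design. This mutant's RhoA excess appears in synchronized G2 cells and is missed in asynchronous ones. Begin with 9 µM RO-3306 for 16–20 hours for G2 and a double 2 mM thymidine block for G1/S. Since stiffness can affect proliferation, check enrichment by DNA content on both gels. Lyse at the end of the block, confirm that the G2 excess is present on the stiff gel, and ask whether it narrows on the soft one.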